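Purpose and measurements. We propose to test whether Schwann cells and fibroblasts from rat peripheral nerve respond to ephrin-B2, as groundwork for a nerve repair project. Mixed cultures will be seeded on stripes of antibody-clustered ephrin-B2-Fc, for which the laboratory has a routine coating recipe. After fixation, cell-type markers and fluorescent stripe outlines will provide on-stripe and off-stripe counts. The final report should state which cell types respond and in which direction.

The main provision is to test several coating strengths, even if the routine one clearly repels one cell type. In embryonic mouse forebrain cultures, EphB1-Fc at a dose that repels interneurons leaves striatal neurons evenly spread, although they accumulate at a higher dose. Whether rat nerve cells behave similarly on ephrin-B2 is not established, so we will check directly.

1. We will run a dose series side by side, starting from the routine recipe and raising ligand and clustering antibody together. In the mouse system, going from 10 µg/mL ligand with 30 µg/mL antibody to 50 with 80 works, but the reagents' separate contributions are unknown. We will not assume that fivefold is enough here.

2. Every coating will have its own Fc-only control, matched in molarity and antibody. Plating and fixation will be the same throughout.

3. Schwann cells and fibroblasts will be counted separately, because pooling can conceal opposite preferences. For each, we will calculate the fraction of cells on stripes divided by the fraction of area covered by stripes. A value of 1 indicates an even spread, a lower value avoidance, and a higher value accumulation.

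4. Controls will be read first. If they shift along with the ephrin stripes, we will suspect a coating artefact and withhold a claim of preference at that dose.

5. A population that remains even throughout will be reported as showing no preference at the tested doses. We will then compare a downstream signal on and off the stripes. Src phosphorylated at tyrosine 418 reveals detection in the mouse striatal cells, but its suitability here needs checking.

6. Accumulation will not be taken as stopping, since adhesion could also produce it. We will test motility separately by scoring explant outgrowth by cell type with soluble ligand against Fc alone. Shorter distances would show reduced migration without explaining the stripe pattern.

7. If a preference appears only on a higher coating and its control stays even, we will use that coating for the project.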